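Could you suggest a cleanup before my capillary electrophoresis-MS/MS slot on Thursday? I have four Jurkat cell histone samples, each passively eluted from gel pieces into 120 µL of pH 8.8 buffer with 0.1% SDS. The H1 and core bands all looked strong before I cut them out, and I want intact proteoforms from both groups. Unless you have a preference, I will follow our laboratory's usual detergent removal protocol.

Use trichloroacetic acid, which preserves H1 and leaves a pellet you can redissolve. Drip 40 µL of 100% (w/v) stock into each tube to reach about 25%, chill on ice for half an hour, and spin. Then give the acidic pellet two quick rinses with cold acetone.

If your usual protocol is acetone precipitation, skip it. From basic eluates, you risk seeing no H1 and mistaking +98 Da satellites for proteoforms, even if you work cold and fast. This has not been widely tested, so check a standard for both faults before Thursday.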